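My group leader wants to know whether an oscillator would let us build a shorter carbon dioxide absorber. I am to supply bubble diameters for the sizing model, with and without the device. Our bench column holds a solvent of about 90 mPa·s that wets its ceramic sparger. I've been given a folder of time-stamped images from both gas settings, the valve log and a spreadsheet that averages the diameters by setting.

The model's "without" case means a sparger that has never been pulsed, so I need to read the log before trusting those averages. In solvents like ours, steady bubbles can stay 25–45% undersized after oscillation, for half an hour or possibly until the ceramic dries out. Interfacial area is 6 × gas holdup / Sauter diameter. If that diameter is a third too low, I credit the plain column with 50% too much area at a given holdup. I would undersize it and undervalue the oscillator.

I'll find the first pulse since the sparger was last cleaned and dried, counting any tuning. Only stable steady images from before that moment qualify as baseline. If there are none, I'll drain, clean and dry everything, record a steady block, and then record an equally long oscillatory block at matching outlet flow. For each, I'll give the model Σd³/Σd², after checking that their difference outruns baseline drift.

This memory is only thinly documented, so I won't apply a stock correction. Comparing later steady images with the true baseline will show how much we have.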